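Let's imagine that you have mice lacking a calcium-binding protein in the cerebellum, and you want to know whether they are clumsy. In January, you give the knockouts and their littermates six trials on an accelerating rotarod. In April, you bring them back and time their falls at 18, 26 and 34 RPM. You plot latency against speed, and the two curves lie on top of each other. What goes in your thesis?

Most of you would run an ANOVA and write "coordination is normal". But January was a lesson, and clumsy mice can get more out of the same lesson, perhaps enough to catch up at all three speeds. We have little evidence on how long that lasts, so don't assume they forgot. Write "no difference detected after six earlier accelerating trials; compensation cannot be excluded". Then test littermates that have never touched a rod. If you have none, try rapid reversals, and rerun the old speeds that week. A gap only in newcomers or on reversals points towards compensation.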